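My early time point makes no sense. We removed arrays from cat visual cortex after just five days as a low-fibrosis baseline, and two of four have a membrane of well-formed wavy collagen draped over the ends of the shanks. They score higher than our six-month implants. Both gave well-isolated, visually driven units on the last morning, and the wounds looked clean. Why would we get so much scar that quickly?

My best bet is that this is the cat's own meninges. Five days is too short to build organised, wavy collagen, and you'd expect mostly fibrin and inflammatory cells.

- Most likely, the shanks picked up pia and arachnoid during removal. Membrane pierced at insertion can slide down the shanks as the array lifts and end up over the tips.
- It could be dura, or a collagen dural substitute if you used one, caught on the way out.
- Less likely, pia was pushed in at insertion, though I'd expect poorer recordings from the covered sites.

Before cleaning the arrays, look under a stereoscope or take an SHG z-stack. A continuous sheet bridging the shanks, with torn edges or holes at the electrode pitch, suggests native membrane. Trace any vessels and overlay them on a pre-insertion photograph of the cortex, if you have one, mirroring the tips-up view. Matching paths indicate original pia, though new tissue could coexist. Check whether the covered electrodes were the ones with units, which would put those tips in cortex that morning, and whether the cortex is missing a matching patch of pia.

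If it's still unclear, section the membrane alongside unimplanted meninges and stain with H&E and picrosirius red. Mature bundles and established vessels would show that it predates the implant.

Next time, photograph the cortex before and after insertion, cut the membranes around the array before lifting, and photograph it as it comes out. Score bridging sheets separately from collagen adhering to individual shanks in every group, including the six-month implants, and keep identified pia out of fibrosis scores.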